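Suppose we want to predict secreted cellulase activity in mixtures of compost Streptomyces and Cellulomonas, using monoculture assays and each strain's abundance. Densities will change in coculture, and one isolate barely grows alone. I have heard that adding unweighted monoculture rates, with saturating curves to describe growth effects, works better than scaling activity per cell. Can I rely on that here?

Let V(n) be the activity a strain yields at final density n. If contributions add and partners change only density, a mixture's activity is the sum of each strain's V at its coculture density c.

A monoculture at density m supplies just V(m). Per-cell scaling estimates V(c) as V(m) × c/m, which requires proportionality. If V is flat, V(c) equals V(m), scaling is wrong by the factor c/m, and the right prediction is the unweighted sum.

For Bacillus and Paenibacillus amylase, most responses do flatten. Scaling gives several times the sum's error, and up to hundreds of times with a rescued strain. Whether your cellulase producers share that shape has to be established before you trust either calculation.

Grow the main producer alone in triplicate to m, c and an intermediate density, holding substrate and harvest time fixed. If activity per cell is about constant, scale that strain by count. Otherwise, start with the sum and test it against a few mixtures.

If activity flattens and you need the growth effect, use V(n) = un/(K + n), which approaches a plateau u and reaches half of it at density K. One way to calibrate it is to grow each strain with 0 to 10% partners' spent medium, filtered at 30 kDa and verified free of cellulase activity. For flat data, set u to mean activity and use half the lowest density as a rough upper limit on K. Any stimulation by spent medium can exaggerate u.

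The population effect is then ΣV(c) − ΣV(m). Report observed activity minus ΣV(c) separately, as the two can partly cancel. That residual includes model error, so its bearing on secretion is circumstantial.

Even for amylase, the curves predict less well than the sum, and rescued mixtures fall above the sum and below the curves. Assay mixtures containing your weak isolate directly, and run the three-density check before predicting the others.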